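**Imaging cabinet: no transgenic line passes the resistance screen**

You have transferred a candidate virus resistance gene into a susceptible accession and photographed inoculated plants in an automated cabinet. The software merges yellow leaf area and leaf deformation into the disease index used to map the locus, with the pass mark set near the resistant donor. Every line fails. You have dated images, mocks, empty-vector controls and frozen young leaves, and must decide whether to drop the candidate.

**Possible cause.** One gene may supply only part of the donor's protection. It can lower virus tenfold or more and keep leaves green while they still deform. The deformation then holds the index above the pass mark.

**Remedy.**

1. Export yellowing and deformation as separate measurements, each referenced to mocks of the same line. Remove the donor-based pass mark.
2. At each date, compare each measurement with the empty-vector controls using Mann–Whitney tests, corrected for multiple comparisons. Include early and late images, because differences can fade.
3. Quantify virus in the frozen leaves by qPCR. Divide control load by line load, and see which measurement follows this fold reduction.
4. Name that measurement in advance and repeat the run.

Keep the candidate if independent lines reproducibly have less virus and improve in at least one symptom. Record whatever persists as incomplete protection. Improvement with unchanged load suggests tolerance.

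Evidence for this split is narrow, so let your own images establish which symptom responds. If nothing does, check the splice isoform and protein accumulation before abandoning the gene.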